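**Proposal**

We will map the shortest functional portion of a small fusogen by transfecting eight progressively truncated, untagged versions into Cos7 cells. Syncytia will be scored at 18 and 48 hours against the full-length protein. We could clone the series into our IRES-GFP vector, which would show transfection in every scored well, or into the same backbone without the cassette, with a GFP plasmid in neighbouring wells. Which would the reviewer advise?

**Review**

A deletion series is likely to weaken an activity before abolishing it, so your conclusion will rest on the samples closest to the detection limit. Those are the samples in which an apparently neutral change of construct can turn a small signal into none. An intact, fully active control gives no warning, because it has activity to spare.

Downstream IRES-GFP is such a change. It can make a weak but functional fusogen appear inactive, although the protein is untagged and the cells are green. The mechanism is unknown, and I can't say whether your truncations will be affected. If they are, fusion will seem to stop too early in the series, and you will call a segment essential when it merely improves efficiency.

Take the second option. Express all eight truncations and the full-length protein untagged and alone on their transcripts, with empty vector alongside. Keep GFP in the neighbouring wells, and identify syncytia by staining nuclei and F-actin. Record their frequency, and measure at least 30 across four wells for each active construct, so that partial loss is distinguished from absence. Should you make IRES versions as well, retest every negative without the cassette before adding a tag to look for the protein. Draw the functional boundary from the untagged, monocistronic series.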